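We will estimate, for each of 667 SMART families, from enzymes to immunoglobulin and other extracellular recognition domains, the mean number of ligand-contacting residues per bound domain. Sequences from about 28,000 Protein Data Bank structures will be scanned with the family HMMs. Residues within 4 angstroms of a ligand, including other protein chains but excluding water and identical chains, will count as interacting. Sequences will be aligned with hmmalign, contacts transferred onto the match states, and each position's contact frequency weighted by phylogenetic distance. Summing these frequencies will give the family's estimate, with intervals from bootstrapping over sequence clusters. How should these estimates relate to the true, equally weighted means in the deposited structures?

Summing contact frequencies recovers the mean contact count only if every contacting residue has a column to be counted in. With hmmalign, residues outside the consensus become insertions, so their contacts will be lost. This matters little where binding uses conserved core positions, as in many enzymes. However, immunoglobulins and other recognition domains often bind through loops of variable length, which are the regions most likely to align as insertions. Losing five of twenty contacts, for illustration, would lower an estimate by a quarter, and bootstrapping would repeat that omission in every resample.

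Phylogenetic weighting also changes the target by discounting heavily deposited proteins, which can shift a mean either way. We will therefore count all contacts within each domain directly, average them with equal weights, and report the fraction falling in insertions.

Apart from that weighting shift, the match-state estimates will run low by a family-dependent amount. They should be close for families with conserved binding sites, but may substantially understate the true means for those binding through variable loops.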